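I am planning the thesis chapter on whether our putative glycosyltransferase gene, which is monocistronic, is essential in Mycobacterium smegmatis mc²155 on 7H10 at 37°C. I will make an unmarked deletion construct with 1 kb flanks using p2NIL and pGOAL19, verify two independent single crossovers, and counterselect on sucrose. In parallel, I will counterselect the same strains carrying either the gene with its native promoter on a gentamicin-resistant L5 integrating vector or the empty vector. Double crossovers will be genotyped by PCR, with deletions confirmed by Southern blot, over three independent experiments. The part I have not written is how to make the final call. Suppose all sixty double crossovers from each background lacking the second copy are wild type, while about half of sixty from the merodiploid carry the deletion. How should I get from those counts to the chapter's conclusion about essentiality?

Those counts would leave little room for chance. If deletions arise half the time, missing them in sixty independent recombinants is vanishingly unlikely, and zero of sixty puts their recovery below about 5% with 95% confidence. Some colonies could be siblings, so show the counts by experiment and parent strain, but I wouldn't expect that to change the picture.

Your controls also dispose of most alternatives. The merodiploid shows that these same single crossovers can resolve toward the deletion, so biased flanks aren't responsible. Polarity is implausible for a monocistronic gene rescued from another site. The empty vector shows that rescue comes from the gene, and not from the integrase, gentamicin resistance or occupation of attB.

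What remains is the plate on which every deletion had to form a colony. Sucrose kills cells that retain sacB, but it also raises the osmolarity for those that have lost it. A glycosyltransferase may well help build the envelope, and a mutant with a defective envelope could grow on ordinary 7H10 yet fail on sucrose. The second copy would rescue that sensitivity, giving exactly your counts. The malachite green in 7H10 could also harm a leaky mutant, but it belongs to the condition you are making a claim about, whereas sucrose does not.

I think true essentiality is the likelier explanation, but more sucrose colonies cannot separate the two. Fortunately, your Southern-confirmed, complemented deletion strain can, because a resident L5 vector can be displaced by an incoming one with a different marker. Transform it in parallel with kanamycin-resistant versions that are empty or carry the gene, and select on 7H10 at 37°C without sucrose or gentamicin. Incubate long enough for slow growers to appear, and genotype any empty-vector survivors, since they may have kept the gene.

So write that the counts show the gene is required for recovery under your counterselection conditions, and let the swap make the final call. If the gene-bearing vector swaps in readily while the empty one yields no colonies lacking the gene, conclude that it is essential for colony formation on 7H10 at 37°C. If true nulls grow, it is dispensable there.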